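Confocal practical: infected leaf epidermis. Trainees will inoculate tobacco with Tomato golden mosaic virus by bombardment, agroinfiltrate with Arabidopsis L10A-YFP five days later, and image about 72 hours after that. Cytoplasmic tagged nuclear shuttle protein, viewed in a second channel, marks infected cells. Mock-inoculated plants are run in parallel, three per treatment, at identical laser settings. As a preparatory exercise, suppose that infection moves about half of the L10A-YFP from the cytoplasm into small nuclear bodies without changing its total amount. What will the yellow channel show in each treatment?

I start with where the fluorescence sits. A tobacco epidermal cell is mostly vacuole, so cytoplasmic YFP appears as a thin layer following the jigsaw outline, with strands and a rim around the nucleus. Moving half of those molecules into a few tiny bodies concentrates them greatly, so the bodies should be much brighter per pixel than the cytoplasm they left.

Could a tagged ribosomal protein simply clump in infected cells? That would matter for a claim that the response is specific to L10A, which would need another tagged ribosomal protein for comparison. Here the movement is given and I only need to predict its appearance. Extra aggregation would have to produce comparably bright spots to confuse the picture, and nothing described suggests that.

I also ask whether identical settings really make the treatments comparable. Viral suppression of silencing could raise reporter levels, but the exercise holds the total constant. Ordinary variation between agroinfiltrated cells remains, and it could obscure a twofold cytoplasmic difference in any one pair of cells. It would not turn a diffuse pattern into nuclear spots.

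Finally, bombardment wounds autofluoresce. Mock bombardment reproduces this, and choosing intact cells away from the impact sites avoids most of it, so I expect little interference.

In mock plants, I expect diffuse yellow cytoplasmic outlines and strands, with few or no bright nuclear bodies. In infected cells, identified by the cytoplasmic shuttle protein, I expect small, intense yellow nuclear spots together with a cytoplasmic signal that is still visible at roughly half its mock intensity on average. Uninfected cells in the inoculated leaves should resemble the mock. Trainees should take a z-stack through the nucleus and choose the shared settings so that the spots do not saturate, since the unchanged total will only be apparent when unsaturated signal is summed over the whole cell.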